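Nanobodies secreted by methanol-induced Pichia pastoris can remain strongly yellow after Ni-NTA purification, even when they look over 90% pure by SDS-PAGE. The pigment survives the usual imidazole wash and gives a broad absorbance peak near 400 nm. A gel assesses protein contaminants, so it overstates the sample's purity.

The pigment probably binds the protein, although it could instead travel in separate material that co-purifies. Either way, the detergent lauryldimethylamine N-oxide (LDAO) removes it. In practical experience, the obvious alternatives fall short: the color survives 1 M NaCl and anion exchange, 1% Triton X-100 does nothing, and 1% Empigen helps only modestly, despite being zwitterionic like LDAO.

To remove the pigment, wash the nanobody with LDAO while it is on the Ni-NTA resin. Use 20 mM Tris, 150 mM NaCl, pH 8.0 as the buffer throughout. Wash with 20 column volumes containing 20 mM imidazole, then 20 column volumes containing 1% LDAO. Rinse with 30 column volumes of buffer alone, and elute with 300 mM imidazole.

The eluate is colorless, with no detectable absorbance at 350–500 nm and no noticeable protein loss. How much LDAO remains after the rinse is unknown, so measure it if your application is sensitive to detergent.

For other proteins or resins, wash half the loaded resin with LDAO and half with buffer, then rinse and elute identically. Judge protein amounts by gel, because pigment may inflate 280 nm readings. Compare activity and spectra at matched concentrations, blanking against elution buffer. If even a concentrated control lacks 350–500 nm absorbance, skip LDAO. Adopt LDAO if it removes the color while preserving recovery and activity. If color remains, or recovery or activity falls, try another separation. If both samples are inactive, troubleshoot before deciding.

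The wash is established for related divalent nanobody fusions from flask cultures, purified on Ni-NTA. Antigen binding is known to survive in one such fusion, but do not assume that detergent-sensitive proteins or complexes will tolerate the treatment. Whether the pigment itself impairs activity is not established.

Standard washes are enough when the concentrated eluate has no pigment absorbance, when the protein's own cofactor explains all the color, or when you only need to check expression or size on a gel. When a Pichia nanobody elutes yellow and you need it free of pigment, add the 1% LDAO wash.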